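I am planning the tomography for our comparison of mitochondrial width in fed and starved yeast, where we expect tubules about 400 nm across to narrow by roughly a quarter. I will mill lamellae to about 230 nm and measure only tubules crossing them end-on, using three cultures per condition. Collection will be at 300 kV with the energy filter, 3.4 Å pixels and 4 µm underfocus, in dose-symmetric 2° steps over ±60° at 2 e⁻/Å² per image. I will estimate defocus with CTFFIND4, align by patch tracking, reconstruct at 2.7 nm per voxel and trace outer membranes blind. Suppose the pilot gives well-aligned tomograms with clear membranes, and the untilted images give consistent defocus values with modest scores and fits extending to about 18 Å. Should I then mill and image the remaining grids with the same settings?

The change you expect is about 100 nm, from 400 down to 300, which is roughly 37 voxels in your reconstruction. That is the scale against which to judge the modest fit scores. Each image receives only 2 e⁻/Å² through 230 nm of cellular material, so weak Thon rings are to be expected, and consistent defocus values suggest that the fits are finding real signal.

Could the remaining defocus error move a membrane enough to matter? At 300 kV and 4 µm underfocus, the first zero of the contrast transfer function falls near 28 Å. Your voxels limit the reconstruction to 54 Å at best, so all the detail you keep is coarser than that zero, and fits to 18 Å already go well beyond it. Defocus fringes might shift a traced edge by a few nanometers, similarly in both conditions. The total exposure of about 122 e⁻/Å² will likewise cost fine molecular detail while leaving membrane positions intact.

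Geometry could do more harm, because the lamella is thinner than a tubule is wide. A tubule lying within it would be shaved lengthwise, and even a beautiful tomogram could give too small a width. But you are measuring only tubules that cross end-on, whose whole circumference lies within the section. Their walls also run roughly along the beam, the orientation least harmed by the missing wedge. A slightly oblique crossing lengthens the profile in one direction, but its short axis still gives the diameter.

That leaves biological variation, which different microscope settings would not reduce. Your three cultures per condition are the replicates, and they should reveal a narrowing of a quarter unless cultures differ widely. Blind tracing protects the comparison from your expectations.

So yes, mill and image the remaining grids with the same settings. Clear membranes in well-aligned tomograms are what this measurement requires, and I am confident that pursuing better fit scores would spend lamellae and microscope time without improving your widths.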